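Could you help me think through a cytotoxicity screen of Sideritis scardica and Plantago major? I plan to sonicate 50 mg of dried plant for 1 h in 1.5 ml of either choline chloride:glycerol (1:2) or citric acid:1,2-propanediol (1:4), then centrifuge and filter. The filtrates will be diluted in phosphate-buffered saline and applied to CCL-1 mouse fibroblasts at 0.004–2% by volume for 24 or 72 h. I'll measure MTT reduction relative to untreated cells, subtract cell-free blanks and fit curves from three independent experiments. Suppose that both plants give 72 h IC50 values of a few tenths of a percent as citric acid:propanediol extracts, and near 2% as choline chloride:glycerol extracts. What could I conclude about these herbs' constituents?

Let's follow the solvents into the wells, because neither is removed. Assuming molar ratios, citric acid:propanediol contains roughly 2.4 M citric acid. At 0.3%, we deliver about 7 mM, or 20 milliequivalents of acid per litre. That consumes much of the medium's bicarbonate, and the citrate can bind most of its 1–2 mM calcium. Dilution in PBS offers little protection. Acidification and chelation on this scale could readily halve the MTT signal over 72 hours.

Choline chloride:glycerol is gentler, but 2% supplies roughly 75 mM choline chloride and 150 mM glycerol, adding about 300 mOsm. Glycerol gradually equilibrates across membranes, but the salt alone imposes enough osmotic stress to slow growth substantially.

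So each solvent becomes harmful around its extracts' IC50, and two different herbs give the same pattern. Untreated cells and cell-free blanks cannot separate this from plant toxicity.

We can conclude essentially nothing about the constituents' potency, or that the acidic solvent extracts more cytotoxic compounds. Most likely, these IC50 values mainly measure the solvents. We need plant-free solvents, identically processed and tested across the same dilutions, with medium pH and osmolality measured. Only toxicity beyond those curves could be assigned to the herbs, ideally confirmed after solvent removal by solid-phase extraction.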